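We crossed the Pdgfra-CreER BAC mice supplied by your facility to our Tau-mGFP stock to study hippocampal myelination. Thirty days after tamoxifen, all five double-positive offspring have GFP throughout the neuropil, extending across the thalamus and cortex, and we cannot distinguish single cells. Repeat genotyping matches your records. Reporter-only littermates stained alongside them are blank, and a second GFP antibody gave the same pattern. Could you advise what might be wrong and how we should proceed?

My best bet is the pairing. The BAC Pdgfra-CreER line (Kang) is OPC-specific with Rosa26-YFP but can give widespread, seemingly nonspecific GFP with Tau-mGFP, even after one tamoxifen dose. Recombination in neurons, which express Tau strongly, is plausible but unproven. Your controls argue against antibody background or an already recombined reporter stock.

A misidentified or additional Cre driver could also pass generic Cre genotyping. Correct but overcrowded labeling is possible too, especially if you induced before or around weaning.

Stain spare sections for NeuN, Sox10 and β-galactosidase, since Tau-mGFP also expresses nuclear lacZ. Check GFP against MBP in adjacent sections.

If many neurons are labeled, pause breeding and test parents and offspring with primers spanning the Pdgfra and Cre junction, plus assays for other drivers in either colony. Please send us the animal IDs so we can check the source breeders. Also examine a separately housed double-positive given no tamoxifen, as widespread GFP there indicates constitutive Cre or severe leak.

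Unless it is simply overcrowding, switch to verified Rivers Pdgfra-CreERT2 mice, a separate, less efficient line that labels a subset of OPCs and their progeny. Pilot at days 7 and 30 with vehicle and Cre-negative controls, staining for GFP and PDGFRα to confirm resolvable cells. If you are also deleting a gene, partial recombination can dilute the phenotype, so confirm it using the Kang driver without Tau-mGFP, counting EdU-positive, CC1-positive cells.

If only oligodendrocyte lineage cells are labeled, induce at eight weeks or later, pilot single tamoxifen doses of 10, 30 and 100 mg/kg, and collect after two to three weeks.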